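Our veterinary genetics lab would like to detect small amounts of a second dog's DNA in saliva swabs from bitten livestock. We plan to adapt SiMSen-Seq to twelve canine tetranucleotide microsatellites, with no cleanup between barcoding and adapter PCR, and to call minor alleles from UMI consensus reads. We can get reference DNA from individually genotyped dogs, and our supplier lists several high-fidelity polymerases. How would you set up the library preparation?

Your reads will descend from copies made in a few barcoding cycles and then amplified in the adapter PCR. Whenever a repeat is copied, the strands can slip and lose a unit, producing stutter that resembles a second dog's allele. Fidelity ratings describe misincorporation, so they are a poor guide to this.

For human tetranucleotide loci carried directly into a SuperFi II adapter PCR, barcoding with the Phusion Hot Start II system gives about half the stutter of the SuperFi II system. Both proofread and have a DNA-binding domain, and on average the gap remains after consensus. In dogs, treat such a gap as a risk to check.

1. Begin with the entire Phusion recipe. In 10 µL, combine 0.1 U Phusion Hot Start II, its 1X buffer, 2.5 mM MgCl₂, 0.5 M L-carnitine, 0.2 mM dNTPs, 40–100 nM of each primer and 1 ng DNA from one genotyped dog.
2. Heat to 98 °C for 3 min. Cycle four times through 98 °C for 10 s, 59 °C for 6 min and 72 °C for 30 s, and finish at 72 °C for 30 s.
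3. Barcode 1 ng of the same DNA with each rival enzyme in its own buffer.
4. Move 8 µL of each reaction into a 25 µL SuperFi II adapter PCR and run 27 cycles. Keeping this mix constant isolates the barcoding choice.
5. At each locus, divide the count one repeat short by the true allele's count, before and after consensus. Skip positions occupied by the dog's other allele.
6. Record the fraction of reads assigned to your microsatellites, because some products yield almost none when used for barcoding.

Adopt the enzyme and buffer pair with the lowest consensus stutter at a usable yield, set your minor-allele thresholds from its results, and rerun the reference dog with every new lot.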